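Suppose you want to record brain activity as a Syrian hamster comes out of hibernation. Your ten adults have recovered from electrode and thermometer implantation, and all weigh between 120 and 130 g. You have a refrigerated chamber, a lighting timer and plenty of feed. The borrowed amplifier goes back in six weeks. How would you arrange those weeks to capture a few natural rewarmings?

Your strongest lever is the food hopper. Leave it full and these animals will probably stay warm for three months, because they hibernate according to circumstances, and shortage is a major cue.

First get restriction in the cold specifically approved. Then give them days 0 through 20 alone in their cages at 5 °C, with eight hours of light and ordinary meals. Don't rush this. Poorly acclimated animals may enter torpor without continuing to cycle, probably because their brown fat isn't ready.

On day 21, check that they weigh 115–135 g, take away their stores, spare their nests, and offer 10 g. Next day offer 5 g, and then 3 g every day. Water stays. Most should go down around day 31.

Those numbers rest on one laboratory's experience, and chow versus seeds is unsettled, so pilot your food. Log temperature every 90 minutes or oftener. Because failing to wake can be fatal, fix rescue limits for weight loss and bout length, observe breathing for five minutes daily, and get the vet immediately if you see none.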